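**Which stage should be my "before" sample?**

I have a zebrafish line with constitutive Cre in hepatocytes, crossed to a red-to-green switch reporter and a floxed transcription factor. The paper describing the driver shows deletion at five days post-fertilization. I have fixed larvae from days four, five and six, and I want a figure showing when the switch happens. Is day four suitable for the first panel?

**Best answer:** Most people would take the day before the published date, but that date means only that deletion has happened by then. Mouse AMH-Cre, usually cited at embryonic day (E) 14–15, can activate a ROSA26 reporter in essentially all Sertoli cells by E12.5, with protein loss about a day later, so documenting its onset requires sampling before E12.5. Labs report mixed timings, so check your own fish. Stain day four, then step backward until the liver lineage is unswitched. Report onset between the last negative and first positive stages, and score protein loss separately.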